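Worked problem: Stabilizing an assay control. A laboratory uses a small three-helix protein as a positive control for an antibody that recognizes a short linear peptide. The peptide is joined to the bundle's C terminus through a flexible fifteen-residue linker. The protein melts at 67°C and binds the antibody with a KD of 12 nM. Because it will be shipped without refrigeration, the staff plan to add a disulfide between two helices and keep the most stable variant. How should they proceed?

The peptide hangs from a flexible linker by one end, so the helices do not set its shape. That makes the staff's plan sound.

Matters differ when a motif is grafted between helices that hold it in position. There, even a heat-stable bundle may present it badly, and a disulfide at the helices' far ends can sometimes improve affinity more than tenfold. Such designs call for crosslinks at several locations, ranked by binding. Here, any shift in helix packing is absorbed by the linker, and a scaffold disulfide should leave affinity essentially as it is.

Choose the sites on ordinary structural grounds. Look for interhelical pairs whose Cβ atoms lie about 3.5–4.5 Å apart and that allow χ3 near ±90°. Express two or three candidates, verify that the bond has formed, and discard any that make covalent dimers. Then compare melting temperatures and recovery of soluble monomer after warm storage, and keep the most durable. The usual release test against the antibody is enough to confirm that the chosen protein still works as a control.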